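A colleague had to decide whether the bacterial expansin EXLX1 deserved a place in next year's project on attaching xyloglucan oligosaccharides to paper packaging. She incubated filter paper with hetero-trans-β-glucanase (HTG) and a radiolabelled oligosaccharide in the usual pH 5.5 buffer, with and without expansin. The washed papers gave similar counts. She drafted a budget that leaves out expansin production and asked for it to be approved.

The budget should wait, because her assay could have missed a useful additive. HTG works best at pH 5.5, yet help from EXLX1 can vanish there while being strong near 4.5 and moderate at 6–6.8.

She should repeat the comparison at pH 4.5, 5.5, 6.0 and 6.8, with expansin or matched buffer, in triplicate, on both untreated and alkali-pretreated paper. She needs to confirm each pH in a mock mixture, keep incorporation linear with time and subtract inactivated-enzyme blanks. Any stimulation should grow with expansin dose, require HTG, survive excess bovine serum albumin and disappear when soluble xyloglucan replaces the paper.

At each pH she should calculate both the ratio and the difference of the rates. For the spending decision, she should also compare the best rate with expansin against HTG alone at 5.5, since a large ratio over a weak baseline may still mean less product. The evidence for this pH pattern is slim, so her own scan should settle the budget.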